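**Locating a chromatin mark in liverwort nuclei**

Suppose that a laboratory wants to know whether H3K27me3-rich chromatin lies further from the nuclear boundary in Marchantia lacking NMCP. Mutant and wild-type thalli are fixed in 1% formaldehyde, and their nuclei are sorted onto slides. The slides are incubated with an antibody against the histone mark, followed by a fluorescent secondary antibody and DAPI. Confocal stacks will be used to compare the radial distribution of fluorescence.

Fixation deserves special attention in this mutant when the readout is DNA FISH. There, a formaldehyde concentration suitable for wild type can eliminate the mutant signal, possibly by impeding DNA denaturation or probe access, and 0.1% is a reasonable starting point.

The present experiment detects a protein modification by immunostaining. No DNA has to be denatured, and no probe has to hybridize. Protein immunostaining works at 1% formaldehyde in this material, so the laboratory should proceed with its existing fixation.

Process both genotypes together, using the same fixation time, blocking solution and antibody dilutions. Include a slide without primary antibody to assess background. Acquire stacks with identical settings, avoiding saturation, and select intact nuclei from the DAPI channel.

Segment each nucleus and divide it into concentric shells of equal volume. After subtracting background, calculate each shell's share of the total antibody fluorescence and divide it by that shell's share of DAPI fluorescence. Compare these profiles across independent preparations, and report nuclear size and shape, because altered geometry can influence radial measurements.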